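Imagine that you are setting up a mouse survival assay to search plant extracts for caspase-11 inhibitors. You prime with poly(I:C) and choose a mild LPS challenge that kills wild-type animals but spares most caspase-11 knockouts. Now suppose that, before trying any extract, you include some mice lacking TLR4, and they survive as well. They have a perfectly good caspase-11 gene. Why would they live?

They live because, even after priming, death requires TLR4 below about 25 mg/kg LPS, a boundary mapped in one C57BL/6 colony. The reason is unsettled. Perhaps TLR4 signals alongside caspase-11, or perhaps it finishes an induction that priming left incomplete. Either way, an extract that merely blocks TLR4 could fool you. So start at 25 mg/kg in PBS, and go higher if your primed TLR4 knockouts recover. Check that caspase-11 knockouts still beat wild type, expecting only about a quarter to live. Then test your extracts there, in groups sized for that smaller rescue.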